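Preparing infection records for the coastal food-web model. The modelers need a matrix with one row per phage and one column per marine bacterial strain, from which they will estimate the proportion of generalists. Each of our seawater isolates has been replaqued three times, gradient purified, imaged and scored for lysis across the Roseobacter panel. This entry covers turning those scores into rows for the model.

1. Label each row as a stock initially. Indistinguishable phages can remain together through picking and banding, so two specialists could resemble one generalist. How often is unknown.
2. Deeply sequence each stock's nuclease-protected DNA, assemble de novo and inspect all viral contigs, because keeping only one hides companions. Accept a single-phage row when one genome explains essentially all viral reads.
3. Where several genomes appear, test new plaques with PCR specific to each, because repicking alone proves nothing. Resequence and rescore single-marker isolates. Flag unresolved mixtures and withhold them from the generalist estimate.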